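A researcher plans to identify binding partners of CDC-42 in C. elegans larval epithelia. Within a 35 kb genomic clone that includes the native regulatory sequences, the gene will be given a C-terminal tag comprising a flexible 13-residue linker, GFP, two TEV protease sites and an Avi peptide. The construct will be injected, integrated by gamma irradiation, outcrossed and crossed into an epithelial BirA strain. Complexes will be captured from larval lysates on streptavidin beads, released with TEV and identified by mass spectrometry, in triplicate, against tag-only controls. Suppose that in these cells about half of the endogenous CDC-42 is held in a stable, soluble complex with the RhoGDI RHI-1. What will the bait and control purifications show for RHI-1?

Suppose the bait is expressed, biotinylated and cleanly released, and the controls look good, yet a major partner is missing. None of those checks shows whether the bait was processed like native CDC-42, so I would look at where the tag sits.

CDC-42 ends in a CaaX motif. Its cysteine is geranylgeranylated, after which the last three residues are removed and the new terminus is methylated. The transferase needs that motif at the extreme C terminus. Adding a linker, GFP and Avi makes it internal, so essentially all the bait will be unprenylated, however flexible the linker or faithful the promoter.

That matters especially for RhoGDI, whose stable binding depends on burying the geranylgeranyl group in a hydrophobic pocket. Contacts with the switch regions remain possible, but are unlikely to hold much RHI-1 through dilution and washing, particularly in competition with prenylated endogenous CDC-42. The endogenous complex carries no tag and will not be captured. The bait will also lack normal membrane targeting, compromising recovery of other partners.

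I therefore expect abundant CDC-42 in the bait purifications, but RHI-1 absent or near background in both bait and control, with no convincing enrichment. That would be a false negative, despite half the native protein being in the complex. Before injecting, move the tag to the N terminus, in the order Avi, TEV sites, GFP, linker and CDC-42, leaving the native CaaX end intact. Check membrane localisation and, ideally, mutant rescue. With that construct, RHI-1 should be clearly enriched over the control.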